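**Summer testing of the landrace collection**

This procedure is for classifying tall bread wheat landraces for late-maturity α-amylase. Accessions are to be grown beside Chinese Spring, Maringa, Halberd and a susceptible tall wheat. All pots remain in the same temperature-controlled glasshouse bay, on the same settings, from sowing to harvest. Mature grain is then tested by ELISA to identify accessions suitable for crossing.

1. Confirm the growing schedule. The three resistant standards can turn positive after a summer cool shock, an effect known from one glasshouse site. Because labs differ on this, shocked screens need a comparison of shocked and unshocked controls. These plants receive no shock, so the problem does not arise.
2. Grow the controls among the accessions, so that all share the same conditions. Susceptible tall wheats express the enzyme unaided, while the resistant standards stay low.
3. Harvest ripe grain and set aside any that has sprouted, because germination also produces α-amylase.
4. Put blanks and control extracts on every plate. Blanks reveal assay background, and the susceptible wheat shows that the run can detect a positive.
5. Inspect the standards' readings. If they are unexpectedly high, look for sprouting, other stress or background before scoring, since each can distort the result.
6. Calculate the normal cutoff from Chinese Spring, Maringa and Halberd, which are sound negatives for this design. Put forward the accessions that fall below it.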